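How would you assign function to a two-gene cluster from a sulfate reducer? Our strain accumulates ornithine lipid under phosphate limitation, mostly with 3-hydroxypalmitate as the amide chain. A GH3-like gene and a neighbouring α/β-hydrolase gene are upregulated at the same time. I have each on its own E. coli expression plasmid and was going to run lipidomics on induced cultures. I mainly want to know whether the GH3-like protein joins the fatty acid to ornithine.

Make supplemented lysate your first screen. A working GH3-like enzyme may leave no detectable product in intact E. coli, so negative lipidomics would settle little. Limited free fatty acid is a possible, unproven reason, and adding it to the medium may fail because uptake converts it to acyl-CoA.

Also test ordinary palmitate beside 3-hydroxypalmitate. Your lipid points to the hydroxy acid, yet that substrate can give so little signal that you would overlook the enzyme.

1. Make cell-free extracts of both expression strains and an empty-vector strain, at roughly 1.5 mg/mL protein.
2. For each acid separately, dry 10 µL of a 200 mM stock with 100 µL of 0.1% Triton X-100. Take it up in Tris buffer and sonicate for 20 minutes.
3. Add 100 µL extract and bring to 200 µL with final concentrations of 50 mM Tris at pH 8, 5–10 mM ATP and 10 mM MgCl₂, plus ornithine. Try 1 mM ornithine, although that level is untested.
4. Hold at 30°C for 30–60 minutes. Add 500 µL methanol and 250 µL chloroform, then finish a Bligh–Dyer extraction.
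5. Combine organic phases from several identical reactions for LC-MS. The neutral product weighs fatty acid plus ornithine minus 18.011, giving [M−H]⁻ 369.312 with palmitate and 385.307 with hydroxypalmitate. In the latter tubes, search for diacylated lipid too, as host enzymes apparently add some second chain.
6. Confirm that the peak is missing with empty vector and drops steeply without ATP, magnesium or fatty acid.

Next, mix the GH3-like and hydrolase lysates with the hydroxy acid. If they form the pathway, mature lipid should dominate. Follow up with a native deletion if your strain allows it.

The recipe and the qualitative substrate preference come from just one enzyme, so try other chain lengths and amino acids with yours.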